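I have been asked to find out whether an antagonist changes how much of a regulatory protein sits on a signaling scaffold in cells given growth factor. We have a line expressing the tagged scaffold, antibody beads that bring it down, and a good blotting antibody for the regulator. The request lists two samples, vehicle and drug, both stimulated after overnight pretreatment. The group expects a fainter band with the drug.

Before predicting that band, I need to know what the growth factor does alone. If it breaks the complex apart, a drug that prevents the breakup will give a stronger band than vehicle. EGF, for instance, strips calmodulin from KSR1 within about a minute, and the antagonist CGS9343B prevents this while leaving resting binding alone. Two stimulated lanes could never separate that behavior from increased binding at rest.

I also cannot count on the partners finding each other again after lysis. A difference established in the cell can last through hours on beads. Here is my order of work.

1. I will find a buffer that preserves the resting complex. If binding might need calcium, I will compare 1 mM calcium with 1 mM EGTA throughout lysis and washing, since chelation could hide everything.
2. I will stimulate without drug for 0, 1, 5 and 10 minutes, note which way binding moves, and choose a time when the change is complete.
3. I will run vehicle and drug, each resting and stimulated, in at least three independent experiments.
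4. I will calculate R as regulator signal divided by precipitated scaffold signal, with resting vehicle scaled to 1. Then I will compare R(stimulated) − R(resting) between treatments. About −1 means complete release. About 0 with drug, alongside unchanged resting R, means that release was blocked.
5. I will check viability, protein abundance and resting binding of other partners. I will also check receptor activation, because cells that never receive the signal would keep their complex too.
6. I will measure signaling in membrane and cytosolic fractions, since extra complex can accompany weaker output.

I would not expect retention if stimulation builds the complex or the drug disrupts it at rest. The calmodulin example rests on one antagonist in one overexpressing line, so I will try an unrelated inhibitor and endogenous scaffold before making broad claims.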